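**Anticipating signal size**

About 400 µm into an anaesthetised adult rat's sensory cortex, slow brain waves flip polarity. In two-week-old pups they flip roughly twice as deep, because different currents dominate, so scaling down for a smaller brain moves the estimate the wrong way. A geometric adjustment preserves every other assumption about the original subject.

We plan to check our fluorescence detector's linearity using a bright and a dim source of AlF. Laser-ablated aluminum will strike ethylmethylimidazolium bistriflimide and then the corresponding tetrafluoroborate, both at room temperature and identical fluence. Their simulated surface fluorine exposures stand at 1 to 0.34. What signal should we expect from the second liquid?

Bistriflimide corresponds to the adult, and exposure scaling to the adjustment for brain size. Predicting a third of the signal assumes that nothing else changes with the anion. Only measurement reveals the direction of the error: expect about 1.2 times the reference, leaving you without a dim source. Triflate, although nearly as exposed as bistriflimide, gives about 0.07, probably for chemical reasons.

1. Plan from measured anion responses: 0.9–1.3 for tetrafluoroborate and 0.07–0.10 for triflate.
2. Choose triflate as the dim source, starting near 42 J/cm² and averaging at least 14 times longer.
3. Confirm the ratios locally, alternating with bistriflimide at the same fluence.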